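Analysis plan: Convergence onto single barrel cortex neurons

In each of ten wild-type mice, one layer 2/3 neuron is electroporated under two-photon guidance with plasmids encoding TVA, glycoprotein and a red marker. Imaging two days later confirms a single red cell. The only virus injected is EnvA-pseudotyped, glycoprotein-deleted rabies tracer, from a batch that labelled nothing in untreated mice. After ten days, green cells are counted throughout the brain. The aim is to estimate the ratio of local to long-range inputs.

TVA is delivered by pipette to one visually confirmed neuron, so the surrounding cells carry no receptor gene. False local inputs are a concern when a Cre-dependent helper AAV infects a whole neighbourhood and leaks enough TVA to admit tracer into tag-negative cells. That design requires matched no-Cre controls and subtraction of their local counts. Here there is no such helper, and the untreated mice address the separate possibility of unpseudotyped particles. We will therefore use the counts directly.

1. We will identify the starter by its red and green fluorescence and exclude it from input totals.
2. Green-only cells will be classed as local (L) or long-range (D), using anatomical boundaries fixed before counting.
3. We will report mean L/mean D, with a 95% interval obtained by bootstrapping mice, and display each animal's counts.
4. Sparsely labelled brains will remain in the analysis.

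The result will be described as a ratio of labelled presynaptic cells, because tracing reveals only part of a neuron's input and may favour some connections.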